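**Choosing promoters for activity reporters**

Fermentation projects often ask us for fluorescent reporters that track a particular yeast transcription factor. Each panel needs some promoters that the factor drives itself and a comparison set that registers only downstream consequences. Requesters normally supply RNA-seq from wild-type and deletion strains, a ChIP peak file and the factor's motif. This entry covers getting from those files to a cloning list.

Most people would first put every responsive promoter without a peak into the comparison set. That risks making both sets report the same thing, because ChIP can leave occupied sites undetected. For one yeast factor, the shortfall is around a third, largely near transcription starts.

1. **Count how many established targets have peaks.** That shortfall may not generalize. Compare start-site distance and accessibility at detected and missed sites to locate your blind spots.
2. **Add another high-quality ChIP dataset.** It may rescue many promoters, although twice-negative ones can still be bound.
3. **Search all promoters for motifs.** Extend past the start site, since binding occurs there too.
4. **Sort responsive genes three ways.** A promoter peak over a motif means likely direct, a motif alone means candidate direct, and neither means likely indirect. Discount diffuse gene-body signal, which often reflects heavy transcription.
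5. **Keep candidates out of the comparison set.** This matters most. Test them by motif mutation or UV footprinting, starting with proximal motifs and known pathways.
6. **For footprinting, collect deep, replicated CPD-seq from irradiated cells and naked DNA.** Binding alters pyrimidine dimer formation, so no crosslinking or antibody is needed. The motif must contain adjacent pyrimidines.
7. **Scale by total dipyrimidine reads.** Then compute cell − naked and log2[max(cell, 10)/max(naked, 10)] at each position around every motif, on both strands, to remove sequence effects.
8. **Pick positions by information gain.** Contrast known sites with several thousand motifs at least 100 bp into coding regions. Include raised and lowered damage, because binding causes both.
9. **Fit a classifier and score all motifs.** A random forest suits a few dozen positives. Inspect cross-validated misses and false calls, since ROC area can flatter.
10. **Validate before cloning.** Footprints should vanish in a deletion strain kept out of training. Compare expression dependence across footprint-only, ChIP-only and shared targets, because occupancy alone does not establish function. Weak footprints may still go unseen.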